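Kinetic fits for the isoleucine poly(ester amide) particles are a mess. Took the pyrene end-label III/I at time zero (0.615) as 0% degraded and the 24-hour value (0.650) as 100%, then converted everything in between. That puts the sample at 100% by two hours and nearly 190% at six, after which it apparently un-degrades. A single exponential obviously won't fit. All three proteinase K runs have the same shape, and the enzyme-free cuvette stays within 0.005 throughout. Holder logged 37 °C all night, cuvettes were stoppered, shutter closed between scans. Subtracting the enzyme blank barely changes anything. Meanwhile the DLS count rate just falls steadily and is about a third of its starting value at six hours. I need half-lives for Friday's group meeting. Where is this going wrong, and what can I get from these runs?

The conversion is the problem: III/I reports the polarity around pyrene, so it cannot be read as the fraction degraded. In these particles the label starts in water-like surroundings, and the ratio rises as the chains are cleaved. With proteinase K it can then partly fall back, possibly because the fragments aggregate. Your peak near 0.68 fits that pattern, and your controls suggest it is real. Since 0.650 occurs both early and late, no choice of endpoints will rescue that fit.

For Friday, I would do this:

1. Plot the change in III/I from time zero and report the time to the peak, about six hours, with its spread across the three runs. Use this to compare rates under matched conditions. It marks neither a half-life nor completion, as your remaining scattering shows.
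2. Correct the DLS count rates for attenuation and background, then read the time to 50% for each available run. Falling to a third in six hours gives about 3.8 hours if the decay is exponential, or 4.5 if linear. Call this the scattering half-time.
3. Check the early diameters, since sizes become unreliable as the signal fades. A constant size suggests particles are disappearing one by one, so scattering roughly tracks mass. If they shrink, scattering falls faster than mass, and the mass half-life could be about twice as long. Growth suggests swelling or aggregation, so check for sediment.
4. Look in your saved spectra for an excimer band near 480 nm. Growth as III/I falls would support fragment clustering.

A true degradation half-life needs one more run, with quenched aliquots at 0, 1, 2, 4, 6 and 24 hours, analysed for soluble products by HPLC.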